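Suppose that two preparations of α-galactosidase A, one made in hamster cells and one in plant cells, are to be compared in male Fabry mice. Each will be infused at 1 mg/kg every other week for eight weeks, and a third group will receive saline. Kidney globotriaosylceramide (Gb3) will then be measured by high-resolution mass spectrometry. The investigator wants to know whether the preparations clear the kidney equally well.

The organ matters here, because kidney contains hydroxylated Gb3. In these mice, treatment lowers non-hydroxylated Gb3 but, for unknown reasons, leaves species with one or two extra hydroxyls essentially unchanged. About half the total remains, and matching totals do not demonstrate equivalence.

Sum the species with zero, one and two extra hydroxyls separately for each mouse, and express each class as a percentage of its saline mean. If the hydroxylated pool is substantial and unchanged, first try comparing preparations on the non-hydroxylated sum. Better separation is unproven, so present the total alongside it.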